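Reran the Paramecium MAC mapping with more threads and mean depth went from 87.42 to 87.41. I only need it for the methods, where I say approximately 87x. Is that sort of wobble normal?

Yes, that's normal, and "approximately 87x" is right for either run. Some aligners, including BWA-MEM, process reads in batches whose size depends on the thread count, which can slightly change insert size estimates and the placement of a few ambiguous reads. There's no need to rerun anything. Just give the aligner version and settings for the run you kept.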